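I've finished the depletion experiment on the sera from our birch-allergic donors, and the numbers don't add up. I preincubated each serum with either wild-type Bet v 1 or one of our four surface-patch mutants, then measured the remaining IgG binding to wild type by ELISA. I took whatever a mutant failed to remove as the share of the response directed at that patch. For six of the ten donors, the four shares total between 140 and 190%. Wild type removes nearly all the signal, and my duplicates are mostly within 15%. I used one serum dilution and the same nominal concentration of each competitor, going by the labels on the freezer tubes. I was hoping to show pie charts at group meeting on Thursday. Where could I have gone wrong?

Probably only in expecting the shares to total 100%. There are three likely contributors, in this order:

1. Footprints overlap, so an antibody spanning two patches gets counted twice.
2. A mutant is partly misfolded, inflating its share across donors. Check it by circular dichroism or with a conformational monoclonal against another patch, and repurify or exclude it.
3. Mutants weren't saturating. Spin the stocks, measure A280 and titrate from 0.1 to 100 µg/mL against two affected sera. Residual signal that keeps falling means too little competitor, while a plateau with folded protein supports real patch dependence.

For Thursday, replace the pies with a donor-by-mutant heatmap labeled "binding not removed (%)", corrected for the wild-type residual. Don't rescale to 100%, and call it preliminary until those checks are done.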